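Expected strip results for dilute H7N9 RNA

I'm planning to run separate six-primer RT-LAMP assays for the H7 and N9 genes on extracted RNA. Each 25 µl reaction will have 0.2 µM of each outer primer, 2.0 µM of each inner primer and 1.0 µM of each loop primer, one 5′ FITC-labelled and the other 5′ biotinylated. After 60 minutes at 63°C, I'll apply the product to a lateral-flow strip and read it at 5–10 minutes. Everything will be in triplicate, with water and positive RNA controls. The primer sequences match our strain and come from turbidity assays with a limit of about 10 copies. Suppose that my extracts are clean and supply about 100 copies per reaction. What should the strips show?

The test line forms when amplified DNA carries both FITC and biotin, linking the coloured particles to the capture reagent. LAMP builds long, repeated products that incorporate both loop primers, so your design supplies that link, whereas free primers carry only one label each.

The main question is whether sensitivity measured by turbidity carries over to labelled primers and strips. The labels are at the 5′ ends, leaving the 3′ ends free for extension, so any slowing should be modest. Your input is about ten times the reported limit, the primers match, and the extracts are clean. At a mean of 100 copies, sampling variation will not leave a tube without template, and 60 minutes should be ample. A reaction capable of producing visible turbidity makes far more DNA than a strip needs.

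Expect both a test line and a control line in all three H7 and all three N9 replicates, as with the positive RNA controls. The water reactions should show only the control line.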